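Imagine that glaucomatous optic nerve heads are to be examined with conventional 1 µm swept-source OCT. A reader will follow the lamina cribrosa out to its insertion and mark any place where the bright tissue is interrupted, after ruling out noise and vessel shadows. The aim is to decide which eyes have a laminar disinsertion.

**1. How does a dark gap come to appear in such a scan?**
Either little light returns from that spot, or light returns in a polarization state that the detection misses. The second route occasionally creates a false, near-vertical band beside the lamina. It withstands averaging and can show on successive B-scans and en face, so consistency does not prove tissue loss.

**2. How are the two possibilities separated?**
Record two orthogonal complex signals, E1 and E2, by polarization-diversity OCT with equal reference powers. Begin with |E1 + E2|², which imitates the conventional scan, and locate the gap to secure the right slice. Switch to the polarization-independent |E1|² + |E2|² and examine that place in cross-section and en face. A false band disappears, whereas a probable structural defect remains with no vessel shadow to explain it.

**3. Which eyes should be graded positive?**
Only eyes with a surviving gap qualify. Where the test is unavailable, the reader states the device and reports suspected laminar disinsertion, with birefringence artifact not excluded.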